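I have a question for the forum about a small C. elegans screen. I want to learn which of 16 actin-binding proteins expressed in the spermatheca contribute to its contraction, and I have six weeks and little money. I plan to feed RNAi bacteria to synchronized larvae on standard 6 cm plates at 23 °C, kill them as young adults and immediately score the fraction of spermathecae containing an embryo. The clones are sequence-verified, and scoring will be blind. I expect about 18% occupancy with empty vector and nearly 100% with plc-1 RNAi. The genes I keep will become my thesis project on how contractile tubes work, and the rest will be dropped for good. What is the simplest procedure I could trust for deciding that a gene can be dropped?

The obvious rule is to drop any gene whose occupancy resembles empty vector, provided plc-1 works. Sequence verification and blinding dispose of wrong clones and scorer bias, while immediate scoring limits changes after death. Sampling noise is manageable: with 100 animals and one spermatheca each, the standard error at 18% is √(0.18 × 0.82/100), or about four percentage points, adequate for large effects.

The harder question is whether defective contraction must raise occupancy. Occupancy is approximately the rate of entry multiplied by the time each embryo stays. An actin-binding protein may also act in the gonadal sheath or germ line, so its knockdown could halve ovulation while doubling transit time, giving 0.5 × 2 × 18% = 18%. A useful gene would then look normal. Hypercontraction could likewise speed transit or pinch embryos without raising the score. The plc-1 control excludes neither possibility, and counting more dead animals would not separate entry from exit.

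Watching live transits does separate them, and looks affordable if a microscope with a camera is available. Even with all 16 genes and both controls, six half-hour recordings each would take 18 × 6 × 0.5 = 54 hours, and less with several animals in view.

Weak knockdown and redundancy remain possible with either assay. Success with plc-1 shows that feeding works, but not that another protein has been depleted, and settling that for every gene is unrealistic in six weeks.

The simplest defensible procedure is therefore to run the planned screen on two independent batches of about 50 animals per gene, keep genes that reproducibly shift occupancy in either direction, and film about six animals for each apparent negative. Drop a gene only when the controls worked and occupancy, entry, transit time and embryo shape all resemble same-day empty vector. Animals that are sterile, delayed or not ovulating leave their gene untested, so it should stay on the list.

Most apparent negatives will probably remain negative on film. This rule should be fairly reliable for strong RNAi phenotypes, but a dropped gene could still have a subtle or redundant role.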